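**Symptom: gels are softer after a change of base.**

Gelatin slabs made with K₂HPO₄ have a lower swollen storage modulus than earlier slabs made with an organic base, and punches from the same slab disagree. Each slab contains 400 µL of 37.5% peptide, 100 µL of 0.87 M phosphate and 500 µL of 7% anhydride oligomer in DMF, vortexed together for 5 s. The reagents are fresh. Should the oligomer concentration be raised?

**Likely cause.** The phosphate produced a precipitate on touching the peptide, and cross-linking began before it dissolved. Extra oligomer would leave that unevenness in place.

**Remedy.** Keep all amounts unchanged. Vortex the peptide with the phosphate alone for a minimum of 30 s, stopping only when the white material has gone entirely. Add the oligomer last, vortex for another 5 s and pour at once.

**Check.** This fix has had little testing across formulations, so confirm that punches now agree and approach the stiffness of organic-base slabs.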